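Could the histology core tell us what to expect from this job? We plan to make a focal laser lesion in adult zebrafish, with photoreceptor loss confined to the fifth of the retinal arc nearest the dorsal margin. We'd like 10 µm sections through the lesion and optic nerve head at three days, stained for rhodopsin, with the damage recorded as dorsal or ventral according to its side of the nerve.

Assigning sides from an off-centre landmark can mislead, provided that the thing being assigned lies between the landmark and the true centre. That happens after diffuse light in zebrafish, when a central band of rod damage can be dorsal to the ventrally placed nerve yet mostly in the ventral half.

Your lesion puts nothing in that interval. The outermost dorsal fifth is well beyond both the nerve and the midpoint, so either divider gives it the same label.

Expect a local patch of reduced rhodopsin on the dorsal side and no ventral lesion. We'll cut, stain and score from the nerve as you've requested.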